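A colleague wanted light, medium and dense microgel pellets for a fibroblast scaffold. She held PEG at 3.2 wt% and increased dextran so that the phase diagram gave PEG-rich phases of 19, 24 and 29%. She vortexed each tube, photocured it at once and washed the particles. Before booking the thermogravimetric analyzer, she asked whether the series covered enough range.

Vary overall PEG first, for example to 2.2, 3.5 and 5.3%, with enough dextran to stay well within the two-phase region. Her present pellets will probably be alike. Vortexing apparently evens out the phases in part, so prompt curing gives polymer contents that follow total PEG concentration instead of equilibrium endpoints. She should cure the new batches equally promptly, measure identically packed pellets, fit a line with an intercept against overall PEG, and interpolate her three recipes. The rule has been little tested, and measuring her original tubes would check it.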